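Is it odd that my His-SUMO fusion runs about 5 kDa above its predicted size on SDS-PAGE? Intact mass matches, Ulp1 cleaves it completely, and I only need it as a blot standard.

No, that's normal. SUMO is well known for migrating slowly on SDS-PAGE, and the roughly 12 kDa His-SUMO tag commonly runs at 15 to 20 kDa, carrying that shift into its fusions. With a matching intact mass and complete Ulp1 cleavage, you have nothing more to check.

Go ahead and use it, noting the apparent size on the tube. If the blot is quantitative, calculate molar amounts from the true mass of the fusion.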